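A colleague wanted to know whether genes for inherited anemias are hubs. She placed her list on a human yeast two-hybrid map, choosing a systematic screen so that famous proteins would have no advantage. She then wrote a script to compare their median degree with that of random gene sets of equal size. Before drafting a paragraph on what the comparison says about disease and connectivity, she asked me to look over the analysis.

The systematic map reduces study bias, but the controls still differ from her genes in what they do. Anemia genes concentrate in processes such as ribosome production, DNA repair and heme synthesis, each with its own typical connectivity. Her script could detect that mixture alone, so it supports only a description. Matching on degree would not rescue a later test of betweenness either.

I recommended adding non-disease sets with the same functional makeup. She should count her annotated genes under several dozen broad Gene Ontology process terms, propagated to ancestors, without electronic or interaction-based evidence. She should then draw an equally large set of annotated network genes, excluding anemia and related disease genes. Random one-for-one swaps are kept only when they reduce Σₜ(anemia countₜ − control countₜ)², until zero or 100,000 proposals. Filling each term separately would overshoot, since genes belong to several.

She needs 1,000 independently built sets, checked for good fit and limited overlap, and should report both nulls. Only a difference surviving matching goes beyond annotated function, and even that would not prove causation.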